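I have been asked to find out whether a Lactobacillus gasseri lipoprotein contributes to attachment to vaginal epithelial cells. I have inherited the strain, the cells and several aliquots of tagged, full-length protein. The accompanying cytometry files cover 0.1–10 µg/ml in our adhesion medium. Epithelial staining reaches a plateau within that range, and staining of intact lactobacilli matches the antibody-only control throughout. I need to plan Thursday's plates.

I will use the full-length protein as it is, adding it with the bacteria for an hour at those doses, beside an irrelevant protein. I would need a truncated version if it bound both partners, since it could then fasten extra bacteria to the cells and turn inhibition into a large increase. My files show that it leaves the lactobacilli unstained, so there is nothing to trim away. After washing, I will divide bacteria per cell by the control value to get R and report 100 × (1 − R) as percent inhibition.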